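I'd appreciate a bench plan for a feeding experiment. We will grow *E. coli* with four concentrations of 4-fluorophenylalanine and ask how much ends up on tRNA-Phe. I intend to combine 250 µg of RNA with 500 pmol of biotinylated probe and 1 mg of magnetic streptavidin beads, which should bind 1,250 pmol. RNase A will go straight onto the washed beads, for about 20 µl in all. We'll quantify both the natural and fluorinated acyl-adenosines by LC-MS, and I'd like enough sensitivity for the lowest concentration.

I would begin by halving your beads. Half a milligram still has capacity for 625 pmol, and in a digest this size you can expect nearly three times the signal you'd get from a full milligram. The surplus feels like insurance, but it lowers the signal, and a standard added to the supernatant won't correct for that. The reason hasn't been worked out.

This is known for tRNA-Phe on a single bead product, and 0.5 mg isn't necessarily the optimum. Make your first run a replicated comparison of 0.5 and 1 mg, using one RNA preparation from a culture fed the analog.

1. Mix 250 µg of RNA and 500 pmol of probe in 500 µl of 2× SSC at pH 4.8, and hold at 50°C for one hour.
2. Let the mixture cool, collect it on the beads, and wash them.
3. Take the beads up in 10 µl of the hybridization buffer. Digest at room temperature for ten minutes with 11 µl of RNase A, made to 1.51 U/µl in 200 mM sodium acetate.
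4. Stop with 2.2 µl of 50% trichloroacetic acid, wait ten minutes, and centrifuge at 21,000 × g for another ten.
5. Write down each supernatant's volume, because the beads bring along varying amounts of wash. Put internal standard into a fixed aliquot for LC-MS.
6. For each acyl-adenosine, combine its 2′ and 3′ peak areas and divide by the standard's area. Scale by total supernatant volume over aliquot volume.
7. Check that omitting RNase or substituting an unrelated probe gives no product.

Should the lowest concentration be hard to detect, go to 500 µg of RNA, which is worth about 75% more signal. I wouldn't count on further gains above that. Adopt the bead mass with the better normalized signal, settle on one RNA input, and use that pair for all four concentrations.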